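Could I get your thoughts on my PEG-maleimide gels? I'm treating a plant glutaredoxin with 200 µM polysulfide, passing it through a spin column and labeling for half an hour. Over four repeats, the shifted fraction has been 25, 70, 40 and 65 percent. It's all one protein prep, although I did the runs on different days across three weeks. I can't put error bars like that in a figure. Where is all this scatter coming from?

My first suspect is the polysulfide, which changes quickly in solution. Make it just before use in degassed buffer, and check that its absorbance near 300 nm matches between runs.

Next is the glutaredoxin oxidizing in storage. Reduce a fresh aliquot each time with 5 mM DTT for 30 minutes, then desalt thoroughly. Labeling can also vary, since persulfides decay and maleimide hydrolyzes, so spin straight into freshly dissolved label with 1% SDS.

Run triplicates on one day, with a reduced, untreated control. Tight replicates implicate the stocks, scattered ones implicate handling, and an incompletely shifted control means poor reduction or labeling. Once it settles, collect three new independent repeats, quantifying the shift lost with DTT, since ordinary thiols take PEG too.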